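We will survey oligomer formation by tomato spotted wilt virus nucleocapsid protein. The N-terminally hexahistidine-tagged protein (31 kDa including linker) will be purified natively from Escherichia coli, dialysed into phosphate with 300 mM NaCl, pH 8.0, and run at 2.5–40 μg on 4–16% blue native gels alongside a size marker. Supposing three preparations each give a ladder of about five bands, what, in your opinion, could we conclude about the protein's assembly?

Blue native gels separate complexes largely by size while preserving many subunit contacts. A regular ladder therefore points to assemblies containing increasing numbers of subunits, and its recurrence in three preparations makes an accident of one purification unlikely. The 16-fold loading range should reveal faint species at the high end and resolve abundant ones at the low end.

Could the histidine tag be responsible? Nucleocapsid proteins of this family link to their neighbours through terminal arms, so an N-terminal addition deserves a thought. To overturn the result, though, the tag would have to abolish assembly or create it. A ladder would rule out the first. The second is unlikely, because six histidines on a linker are mostly uncharged at pH 8.0, have little tendency to associate without bridging metal ions, and would be in dialysed protein with no metal added. Self-association is also this protein's normal job. The tag might shift the relative band intensities somewhat, but a survey of whether oligomers form does not depend on those, and cleaving it is unnecessary.

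Steps of roughly 31 kDa from a monomer band would suggest monomer through pentamer, with assignments approximate because shape and dye binding also affect migration.

We could conclude that the recombinant protein, as purified, reproducibly forms a series of about five assembly states instead of one fixed oligomer, consistent with subunits being added one at a time.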